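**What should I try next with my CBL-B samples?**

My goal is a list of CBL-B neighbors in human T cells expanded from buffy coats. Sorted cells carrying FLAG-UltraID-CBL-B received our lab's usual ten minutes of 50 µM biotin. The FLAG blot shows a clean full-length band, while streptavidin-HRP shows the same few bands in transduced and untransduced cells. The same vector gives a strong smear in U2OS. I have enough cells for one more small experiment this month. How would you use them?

**Accepted answer:** Label with 500 µM biotin for 16 hours at 37°C, in the complete medium they already grow in. Your U2OS smear shows that the enzyme works, and FLAG shows that the T cells make it, so recloning is unlikely to help. Expanded primary T cells can simply require tenfold more biotin and hours of exposure. Those shared bands are probably naturally biotinylated carboxylases.

Spend the remaining wells on 500 µM for 2 hours and 50 µM for both durations. Give untransduced cells and an inert fusion of comparable size the same stimulation and treatments, and leave a well of each population unsupplemented. You want the least exposure that produces an obvious biotin-dependent pattern specific to CBL-B without shifting viability, CD69 or cytokines. Nobody has pinned down the minimum, so those extra wells matter.

Make the stock aqueous to avoid a night in DMSO, and rinse the cells thoroughly before lysing. Resist starving them of biotin to improve contrast, since that can stress T cells. Let your controls handle the background.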